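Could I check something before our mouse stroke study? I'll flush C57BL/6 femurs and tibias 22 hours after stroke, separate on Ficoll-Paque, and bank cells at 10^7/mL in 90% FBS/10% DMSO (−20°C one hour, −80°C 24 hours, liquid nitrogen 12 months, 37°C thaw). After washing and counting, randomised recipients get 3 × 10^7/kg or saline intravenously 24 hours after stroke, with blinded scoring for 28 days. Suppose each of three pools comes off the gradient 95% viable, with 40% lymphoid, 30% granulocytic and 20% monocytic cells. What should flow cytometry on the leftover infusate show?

The gradient figures describe the cells before freezing, and the populations will not survive equally. A year in liquid nitrogen adds little damage, but freezing and thawing in DMSO spares lymphocytes and monocytes much better than granulocytes. Immature granulocytic cells, common at a marrow Ficoll interface, are somewhat hardier than mature neutrophils, so partial survival is likely. At 30% of the preparation, this fraction is large enough to change the product.

As a rough illustration, recovering 80% of lymphoid, 70% of monocytic and other cells, and 20% of granulocytic cells leaves about 59 live cells per 100 frozen. Washing removes lysed cells, so measured viability can look better than recovery. Counting restores the dose but not the composition.

Flow should therefore show reduced viability, roughly 70–85%, and a granulocyte-depleted live population of around 55% lymphoid, 25% monocytic and 10% granulocytic cells, with dead events disproportionately granulocytic. Each pool should be measured before and after freezing with a viability dye, counting beads, CD11b, Ly6G, Ly6C and lymphoid markers. The infusate should be filtered for clumps, dosed by live count and described by its post-thaw composition.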